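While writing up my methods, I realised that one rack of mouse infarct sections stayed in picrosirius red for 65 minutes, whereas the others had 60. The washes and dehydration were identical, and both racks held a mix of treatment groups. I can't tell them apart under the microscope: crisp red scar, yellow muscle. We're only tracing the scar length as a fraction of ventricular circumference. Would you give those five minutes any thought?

No, I'd keep both racks and analyse them together. Picrosirius red staining is close to equilibrium by about an hour, which is why the standard protocol uses that time, and another five minutes adds very little. The rinses and dehydration are more likely to change the appearance, because they can strip out dye, particularly the yellow, and yours were identical.

Your measurement is also a forgiving one. Scar length as a fraction of circumference depends on where the scar starts and ends, and a marginally deeper red wouldn't move those boundaries. You have crisp contrast in both racks, and the treatment groups were spread across them, so there's no reason to restain, run a comparison or add a batch term to the analysis.

For the methods, you could simply write, "Sections were stained in picrosirius red for 60 to 65 minutes, with treatment groups distributed across staining racks." Leave the exact time for each rack in your notebook.

The detail readers will need more is how you traced. Say whether you used the wall midline or the endocardial and epicardial contours, what counted as scar where it wasn't fully transmural, and how you combined the levels from each heart. If you haven't fixed those rules yet, a common approach is to trace the left ventricular midline and count the stretches where scar occupies more than half the wall thickness. Then divide the summed scar lengths by the summed circumferences across evenly spaced levels. Done blind to treatment, that gives you one readily defensible value per mouse.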